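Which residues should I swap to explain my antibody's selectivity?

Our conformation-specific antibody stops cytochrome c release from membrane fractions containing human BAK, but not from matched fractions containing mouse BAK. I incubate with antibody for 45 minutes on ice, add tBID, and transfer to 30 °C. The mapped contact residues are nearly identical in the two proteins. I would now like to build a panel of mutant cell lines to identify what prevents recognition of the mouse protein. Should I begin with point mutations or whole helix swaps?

Best answer: Hold off on cloning until you have let the antibody bind at 30 °C before adding tBID. You have not yet shown that it fails to recognize mouse BAK.

A slowly binding ortholog can remain mostly unoccupied on ice. Once you add tBID and warm the tube, BAK changes shape and may lose the epitope before the antibody arrives. Your mutant panel could therefore map what speeds up cold binding, and you would mistake that for what permits recognition. Similar contact residues do not exclude this, since access may depend on a neighboring loop moving aside.

1. Divide both species' fractions between ice and 30 °C. Incubate with 0.1 mg/mL antibody for 30 minutes, with no tBID present. This is a starting condition that may need adjusting.
2. If you have rate constants, estimate final occupancy as C/(C + KD) and the time to reach 95% of it as 3/(kon × C + koff). C is the concentration of antibody sites, assumed to be in excess. Values for soluble protein at 25 °C are rough for membranes and do not apply on ice.
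3. Remove an aliquot from every pre-incubation for native gel shift.
4. Add tBID and measure release as usual. Carry along equally warmed samples without tBID, both with and without antibody. Avoid going hotter to save time, because 43 °C activates BAK by itself.
5. Look for binding and inhibition improving together. If the block is incomplete, incubate longer until the shift stops growing, then increase the antibody.
6. State the pre-incubation conditions with your conclusion. The result you have now is inconclusive.

If mouse BAK is blocked after warming, your question becomes one about binding rates, and residues outside the contact surface become candidates too. The loop idea is only a hypothesis, and the evidence for warming comes from a single antibody. If binding remains absent in healthy, warmed fractions, go ahead and swap the differing contact residues first.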